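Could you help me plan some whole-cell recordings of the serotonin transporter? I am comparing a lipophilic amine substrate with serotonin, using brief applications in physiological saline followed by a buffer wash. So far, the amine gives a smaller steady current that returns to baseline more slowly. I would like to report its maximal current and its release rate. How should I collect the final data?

Collect everything at external pH 5.5, buffered with 10 mM MES, and keep your potassium-rich pipette solution at pH 7.2. In ordinary saline, the uncharged amine enters the cell and inhibits from within, then leaks back and prolongs the current.

Confirm that serotonin's Km changes little. Give 5-second applications at −60 mV, normalize to 10 µM serotonin, and fit I = Imax·C/(Km + C).

Acid largely repairs amplitudes, but a buffer wash can still mislead you. For kinetics, apply five to ten times Km and jump within 100 ms into 100 µM cocaine, also at pH 5.5, to prevent rebinding. Do likewise with serotonin and compare single-exponential fits.

Your amine may then decay just like serotonin, at about 3 s⁻¹. That rate reflects the transporter's return step, so it gives only a lower limit on release. Propose slow release or a slow conformational change only if the lag survives cocaine.

Experience with this varies between laboratories, so compare both washes yourself and try tenfold more substrate to expose remaining permeation.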